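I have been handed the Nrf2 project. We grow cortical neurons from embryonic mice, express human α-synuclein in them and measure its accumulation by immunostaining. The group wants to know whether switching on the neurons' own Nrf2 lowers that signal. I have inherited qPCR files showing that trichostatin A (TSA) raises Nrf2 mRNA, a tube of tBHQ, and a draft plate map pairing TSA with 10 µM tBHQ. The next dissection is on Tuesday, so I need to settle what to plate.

An α-synuclein signal reflects everything a drug does to the neuron, including any harm. Cortical neurons have weak antioxidant defences, and from about 10 µM, tBHQ stresses them independently of Nrf2. After TSA it can induce Nrf2 targets and still leave α-synuclein unchanged. Its oxidative stress may cancel the benefit, although that is unproven. If I follow this plate map, I could wrongly dismiss the pathway, so I must choose the activator first.

I will plate astrocytes and astrocyte-free neurons separately. Both will get 8 hours of vehicle, tBHQ at 1, 10 or 50 µM, or CDDO-TFEA at 5, 50 or 250 nM. Repressed neurons cannot report Nrf2 activation, so I will measure that by Srxn1 qPCR in the astrocytes. In the neurons I will measure the stress gene Jun, keeping sister wells for survival at 24–48 hours.

The deciding comparison is neuronal Jun at equal Srxn1 induction, since otherwise a compound could look gentle merely by being weak. I want an effective dose with no Jun rise and no death. I expect 250 nM CDDO-TFEA to meet that standard while activating about as strongly as 50 µM tBHQ. It is an electrophile too, so I need to see that in our cells.

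Then I will give 1 µM TSA for 8 hours and the chosen activator for 24 hours. TSA should raise Nrf2 mRNA, and the pair should induce Hmox1 and Nqo1. Neither drug alone should lower α-synuclein, and the pair should fail in Nrf2-knockout neurons.

I will confirm in fibril-seeded neurons, expecting about half the aggregate staining, less phospho-Ser129 and Triton-insoluble protein, and spared monomer and synaptic pools. If α-synuclein stays flat while Jun climbs, I will change the activator before judging Nrf2. My conclusion will cover only short-term protein burden in these cultures, because I am not measuring degradation.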